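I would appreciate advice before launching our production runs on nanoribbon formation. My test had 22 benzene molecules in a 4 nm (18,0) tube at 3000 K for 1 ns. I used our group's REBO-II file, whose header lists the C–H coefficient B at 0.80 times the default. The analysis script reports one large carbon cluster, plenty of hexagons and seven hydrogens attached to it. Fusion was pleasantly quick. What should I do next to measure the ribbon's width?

Seven hydrogens on 132 carbons is only about 0.05 per carbon, whereas a ribbon in this tube needs around 0.3 to cap its edges. Your cluster may well be a cage or the beginning of an inner tube, both of which are rich in hexagons. View it before measuring a width.

The likely cause is that file. Cutting B by a fifth reduces the C–H bond energy disproportionately, from 4.53 to about 3.2 eV. Ribbons need roughly 3.7–4.0 eV.

Restore B, then increase only the attractive C–H exponent β from 1.4344 to 1.54 Å⁻¹. Confirm that V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr), evaluated with your C–H parameters, has a well about 3.8 eV deep.

Restart from benzene, leaving detached hydrogen available to rebind, and cover β = 1.50–1.57 at intervals of 0.01. After minimizing, look for abundant hexagons together with about 35–40 bound hydrogens and a mean deviation from the best-fit plane near 0.6–0.8 Å. Move downward if the sheet closes and upward if hydrogen-rich fragments linger. Measure widths once several starting packings give open ribbons, and describe them as products of a tuned model.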